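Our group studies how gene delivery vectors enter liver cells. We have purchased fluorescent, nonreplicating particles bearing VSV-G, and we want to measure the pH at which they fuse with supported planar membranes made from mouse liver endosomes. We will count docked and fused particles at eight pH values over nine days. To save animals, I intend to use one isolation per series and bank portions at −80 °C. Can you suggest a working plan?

Store the endosomes at 4 °C instead. Freezing can produce malformed membranes that bind particles normally without supporting fusion, which you could mistake for insufficient acidification. Finish each series within two weeks, and provisionally allow for losing about a quarter of the fusion permissiveness.

That guidance rests on limited evidence with Lassa pseudovirions, so check it in your system. Every session, confirm that new membranes look smooth and measure fused divided by docked particles at one reference pH. Before banking anything, compare a small thawed portion with unfrozen material on both checks.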